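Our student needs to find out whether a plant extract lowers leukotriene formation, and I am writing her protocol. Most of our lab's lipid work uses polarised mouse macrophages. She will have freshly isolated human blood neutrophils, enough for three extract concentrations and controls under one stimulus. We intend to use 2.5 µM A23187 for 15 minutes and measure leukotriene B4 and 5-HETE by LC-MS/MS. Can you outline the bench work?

Ionophore suits this job. It can underperform in polarised mouse bone marrow-derived macrophages, for which I would favour 3 hours in 1% sterile-filtered Staphylococcus aureus-conditioned medium to get a broad mediator profile. Your student has human neutrophils, which make abundant 5-lipoxygenase products within minutes of receiving A23187.

Have her suspend equal cell numbers in 1.5 mL PBS with 1 mM calcium chloride and preincubate with extract or solvent for 10 minutes. She should then stimulate as you propose at 37 °C, including unstimulated cells and an extract blank without cells. Parallel tubes will show whether the extract harms viability.

She can end the reactions with 3 mL ice-cold methanol carrying deuterated standards, store them at −20 °C for over 2 hours, and centrifuge, acidify and extract on C18. After subtracting unstimulated values, percentage inhibition is 100 × (1 − extract-treated amount/solvent-treated amount), calculated for each donor.

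Labs do not all see the same responses to these stimuli, so she should confirm a strong rise in her first stimulated solvent control.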